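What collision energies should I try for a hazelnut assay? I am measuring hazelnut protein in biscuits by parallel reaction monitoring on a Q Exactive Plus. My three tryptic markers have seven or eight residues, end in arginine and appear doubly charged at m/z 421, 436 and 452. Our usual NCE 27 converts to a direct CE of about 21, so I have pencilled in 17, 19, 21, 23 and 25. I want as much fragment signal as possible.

Best answer: Your markers are all short, doubly charged, arginine-terminated peptides below m/z 460. On that instrument, such peptides usually give the most signal at a direct CE of 10-12, about half your converted value. They probably cleave so easily that extra energy destroys useful fragments, so even 17 is likely too high.

Start at 10, the lowest setting, and add 2 per injection until fragment areas clearly drop. You may see only a decline. If so, use 10 and report the maximum as lying at the instrument limit.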